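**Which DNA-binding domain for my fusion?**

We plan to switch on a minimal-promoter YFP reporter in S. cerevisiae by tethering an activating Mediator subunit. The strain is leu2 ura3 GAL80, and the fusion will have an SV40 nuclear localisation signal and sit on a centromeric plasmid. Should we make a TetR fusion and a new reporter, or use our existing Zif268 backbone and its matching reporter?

**Best answer**

Nuclear entry is the usual concern, and your localisation signal covers it.

A protein with a short recognition site will also land at chance matches in the genome, taking its cargo along. When that cargo is a corepressor, it can be crippling. Zif268–Tup1 gives no pickable colonies, probably because it silences essential genes, so repressors belong on TetR.

That requires a silencing domain, however, and yours activates. Moderately expressed Zif268 fusions to the Mediator subunits Med3 or Med15 can slow a gal80 deletion strain, but they don't slow GAL80 strains such as yours, so choose one of those subunits and a moderate promoter such as HAC1.

Use the Zif268 backbone and the reporter you already have. Clone in the subunit, transform, pick colonies after the usual two or three days, and measure YFP against the reporter alone.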